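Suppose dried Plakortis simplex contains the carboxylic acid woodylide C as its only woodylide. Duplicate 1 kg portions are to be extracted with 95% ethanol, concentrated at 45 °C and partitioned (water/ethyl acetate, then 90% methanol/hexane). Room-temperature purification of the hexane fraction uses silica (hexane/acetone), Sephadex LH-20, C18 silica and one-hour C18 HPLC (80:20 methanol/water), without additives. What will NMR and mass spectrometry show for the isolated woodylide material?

We are putting a carboxylic acid through ethanol and methanol, so let's ask whether we make esters on the way. Alcohol is abundant, at about 16 M in the extraction and 20 M in the HPLC eluent, against perhaps millimolar woodylide or less. Equilibrium would allow substantial esterification, so rate is what matters.

Without a strong acid catalyst, an ordinary aliphatic acid esterifies over roughly months to years at room temperature. We allow perhaps days for extraction and hours at 45 °C, where the rate rises only several-fold. Sponge salts and weak acids provide little catalysis, and drying followed by 95% ethanol makes appreciable enzyme activity unlikely. We would roughly expect traces to a percent or so of ethyl ester. Methanol contact is similarly mild: one hour of HPLC is under a thousandth of a several-month reaction time. Silica is weakly acidic, but we elute it with hexane/acetone. Any trace ester would also tend to separate from the acid.

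We could lose material in the partition, since a polar acid may favour 90% methanol over hexane. That could lower recovery considerably, so we should keep the methanol layer, but it would not change the identity of what we isolate.

Both portions should therefore give woodylide C as the free acid. Mass spectrometry should show its expected [M−H]⁻ or [M+Na]⁺, without significant ester ions 14 or 28 Da higher. NMR should match the acid, with no added methyl ester singlet near 3.7 ppm or ethyl ester quartet near 4.1 ppm.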